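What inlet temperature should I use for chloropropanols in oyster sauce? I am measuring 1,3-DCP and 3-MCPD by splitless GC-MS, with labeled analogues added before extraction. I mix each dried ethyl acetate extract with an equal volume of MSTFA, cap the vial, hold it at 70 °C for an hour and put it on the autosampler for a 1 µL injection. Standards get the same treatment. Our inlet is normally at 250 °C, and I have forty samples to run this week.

Keep it at 250 °C.

Inlet temperature needs special attention when underivatized extract and MSTFA are injected together and must react in the liner. The reagent boils near 130 °C and probably leaves a hot inlet too soon, so an inlet near 100 °C can give a better, though still partial, response. Experience with that varies between labs, and anyone working that way should check it with a temperature scan.

Your vials, however, spend an hour at 70 °C with the reagent. That is long enough to finish the silylation before the needle arrives. The inlet only has to vaporize the derivatives and transfer them to the column, which a conventional hot setting does well. Cooling it would add no conversion and could let sauce residues accumulate.

Proceed as follows.

1. Continue adding both labeled analogues before extraction, and dry the extracts thoroughly, because water consumes MSTFA and breaks down the derivatives.

2. Keep your heating step, and do not let it fall below 45 minutes on busy days. Leave the septa unpierced until injection, since the derivatives are volatile.

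3. Let the vials cool, then inject 1 µL splitless at 250 °C through a clean, deactivated liner. A splitless time of about 60 seconds, helium at 1.5 mL/min and an initial oven temperature of 60 °C are reasonable starting values.

4. Run calibration standards through the same heating and injection. Plot the ratio of analyte area to labeled analogue area against concentration, and read your samples from that line.

5. Include a procedural blank and a sauce spiked at the reporting limit. Inject a solvent blank after the highest standard.

6. Repeat a middle standard from a fresh vial at intervals, watching the raw areas as well as the ratios.

If those checks pass, report the forty samples as usual.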